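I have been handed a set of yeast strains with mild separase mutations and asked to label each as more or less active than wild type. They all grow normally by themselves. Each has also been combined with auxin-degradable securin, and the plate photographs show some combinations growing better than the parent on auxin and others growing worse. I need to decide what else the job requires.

My instinct is to call the poor growers weak, since securin helps activate separase. But that assumes auxin gives me a null. If some securin survives, it may still activate the enzyme while failing to restrain it, and my labels would all be backwards.

So I first need a change whose direction I know. I'll transform the parent with centromeric wild-type ESP1 or empty vector, then spot both at 25°C on 0 and 500 µM auxin, tuning the dose for weak but visible growth.

If added ESP1 is harmful, I'll label the good growers less active and the poor growers more active. If it rescues, I must drop that rule, and if it has no effect, I can't assign labels yet.

Could pds1Δ settle things faster? No, because both kinds of allele can make the deletion sicker.

I'll also measure leftover securin through a synchronized cycle and check whether the supposedly overactive alleles bring spindle elongation forward. Support for this approach is narrow, so my own controls must justify it. The labels will describe cellular function only.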